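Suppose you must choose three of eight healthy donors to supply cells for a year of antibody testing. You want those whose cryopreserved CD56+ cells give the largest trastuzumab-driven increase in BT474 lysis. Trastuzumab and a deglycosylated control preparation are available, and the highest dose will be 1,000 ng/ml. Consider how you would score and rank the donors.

**1. What could a quick ranking by trastuzumab minus control get wrong?**

It could reject a strong donor. With primary CD56+ cells and BT474 targets, deglycosylated trastuzumab can trigger real killing at high doses. Subtracting it removes part of the response you are selecting for, and the amount removed need not be equal across donors.

**2. Which score should you calculate?**

For each donor, take lysis with trastuzumab and subtract lysis in wells holding only effectors and targets. This removes natural killing and preserves the whole antibody-driven increase. Compare donors at the same dose and effector-to-target ratio.

**3. What role remains for the deglycosylated material?**

Residual killing is established for a single preparation, so test your lot. Titrate it beside trastuzumab up to 1,000 ng/ml, including antibody-treated targets without effectors. Accept it as a negative control only where it matches antibody-free wells in every donor while trastuzumab kills. Report effector-dependent lysis beyond baseline scatter as activity. In either case, choose the three donors with the greatest increase over their own antibody-free wells.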